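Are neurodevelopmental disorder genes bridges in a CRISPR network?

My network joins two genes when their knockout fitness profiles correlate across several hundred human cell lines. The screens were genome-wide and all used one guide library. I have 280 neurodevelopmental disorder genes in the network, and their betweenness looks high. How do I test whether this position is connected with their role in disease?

Most people would first draw random genes, perhaps matched on degree. That leaves function uncontrolled. These disorder genes concentrate in processes such as chromatin regulation, and processes occupy different network positions whether or not their members cause disease. Genome-wide screening preserves those real differences.

Build controls that do the same jobs. Label network genes with several dozen broad Gene Ontology processes, including ancestor terms and omitting electronic or interaction-derived evidence. Keep annotated genes only, and remove your genes and those for related disorders from the pool.

Draw a set as large as yours. Score it by squaring the difference in gene counts for each process and summing. Propose replacing a random member with a random outside pool gene, and accept only if the score drops. Continue to zero or a plateau. Filling each process separately fails because every gene brings other annotations along.

Generate 1,000 sets independently and find the fraction whose median betweenness reaches yours. Report the unmatched comparison too. High betweenness may survive matching, so you have to measure it.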